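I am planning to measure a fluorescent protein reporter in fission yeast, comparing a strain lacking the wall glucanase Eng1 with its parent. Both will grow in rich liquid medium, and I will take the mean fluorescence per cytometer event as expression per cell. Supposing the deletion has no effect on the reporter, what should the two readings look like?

My first thought is that they should match, but that requires an event to contain equally many cells in both strains. Eng1 helps dissolve the septum, so I need to check. In Candida albicans lacking the chitinase Cht3, broth-grown cells stay attached and each cluster registers as one event. If my mutant does likewise, it will look brighter with no change in expression.

For m cells per particle, I expect the signal to be roughly m times that of one cell. A mutant averaging twice as many cells per particle as its parent would look about twice as bright, and its event count would understate cell numbers accordingly.

Can I grow it differently? The Candida mutant shows no evident separation defect on Winge agar at 30°C, but I cannot assume that for another species and enzyme.

I will score cell bodies in a few hundred particles per strain, blind, from the actual suspensions. If the means match, I will compare events directly. If they differ, I will multiply counts by each strain's m and measure expression in individual cells by microscopy.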